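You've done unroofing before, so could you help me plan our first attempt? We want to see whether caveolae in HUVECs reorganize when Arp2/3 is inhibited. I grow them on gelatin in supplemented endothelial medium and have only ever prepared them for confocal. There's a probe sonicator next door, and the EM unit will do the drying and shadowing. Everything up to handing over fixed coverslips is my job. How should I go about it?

I haven't done it at the bench myself, but I'd start with a practice day on untreated cells, because sonicator settings transfer poorly. You'll be keeping the basal membrane.

1. Agree coverslip size, fixation and handover with the EM unit, including who does the tannic acid and uranyl acetate steps.

2. Grow cells for two days to matched, near-confluent density, with plenty of spares. Keep the gelatin thin, or use fibronectin if cells peel off.

3. Prepare buffer containing 70 mM KCl, 30 mM HEPES, 5 mM magnesium chloride and 3 mM EGTA, pH 7.4. Add 2 µM phalloidin to preserve actin.

4. Lower the serum for treatment, since even 2% can let much branched actin survive CK-666. HUVECs tolerate starvation poorly, so pilot 100 µM for 4 hours in 0.1% serum. Run DMSO and ideally CK-689 in the same medium, plus a normal-medium control, as low serum may itself affect caveolae. If cells detach, keep the serum and treat inhibition as partial. Stagger dosing and include drug in the rinses, because inhibition reverses quickly.

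5. Take one coverslip at a time and rinse in warm PBS with calcium and magnesium, then buffer. Skip the hypotonic swelling in many protocols, since it flattens caveolae.

6. Submerge it cells up, with the microtip about 5 mm above, and give one half-second pulse at the lowest power. Move closer or add a pulse if cells stay intact, and back off if the glass is mostly bare.

7. Transfer within seconds to 2% EM-grade glutaraldehyde in buffer for 20 minutes, in a hood. For caveolin-1 immunogold, which helps identify flat caveolae, use 4% paraformaldehyde, label, then postfix.

8. Check by phase contrast for faint footprints without nuclei. A membrane dye helps on practice coverslips. Hand over in cold buffer, ideally within a day, with the cell side identified, and never let them dry.

If sonication stays too harsh, try squirting buffer from a syringe. For the real comparison, aim for ten sheets per condition in each of three experiments, and score caveolar density, clustering and curvature blind. Lamellipodia loss by phalloidin staining is a useful first check, but confirm inhibition by scoring branched actin on the sheets themselves. If it remains common, unchanged caveolae are inconclusive, so try 200 µM and, if tolerated, about 18 hours in 0.1% serum beforehand.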